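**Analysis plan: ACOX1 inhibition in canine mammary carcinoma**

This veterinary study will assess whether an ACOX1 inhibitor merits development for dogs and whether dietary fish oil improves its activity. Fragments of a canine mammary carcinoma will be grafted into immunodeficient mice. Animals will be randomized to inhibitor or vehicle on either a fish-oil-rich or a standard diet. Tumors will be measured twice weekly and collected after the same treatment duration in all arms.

**Endpoint.** Viable cancer burden will be primary, with size and weight secondary. This combination can deplete cancer cells while fluid, necrosis and possibly stroma apparently sustain bulk. Because support is preliminary, we will report each of these by arm.

**Specimens.** Tumors will be photographed, weighed, bisected, drained uniformly and reweighed. At least three evenly spaced, complete paraffin sections will be stained for pan-keratin, vimentin and nuclei, using antibodies validated for these tissues. Adjacent H&E sections will define necrosis.

**Scoring.** Blinded analysts will apply fixed thresholds to entire sections, since selected fields can miss depleted regions. Only keratin-positive cells with intact nuclei outside necrosis will qualify. Skin, tears and drained cavities will be excluded, while necrosis and stroma will remain in total tissue area.

**Analysis.** Each mouse's burden will equal drained weight × viable cancer-cell area ÷ total tissue area. We will report weight and fraction separately, and use log burden to test drug effects within diets and the diet-by-drug interaction.

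**Quality control.** Manual annotations will verify scoring in every arm. Tissue loss will be recorded by group, because discarding torn sections could remove responders.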